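How much of a signal belongs to the thing it's named after? I've been reading about calcein, a bone dye that also soaks into dead caps on the skin of zebrafish jaws. The caps add to the measured "bone", and shedding them looks like losing mineral.

Then there is the antibody sort that yields glial progenitors from spinal cord. Applied to embryonic rat dorsal forebrain, it delivers mainly neurons with the same surface markers, so the "progenitor" RNA is largely neuronal. Both labels have a second population hiding under their name.

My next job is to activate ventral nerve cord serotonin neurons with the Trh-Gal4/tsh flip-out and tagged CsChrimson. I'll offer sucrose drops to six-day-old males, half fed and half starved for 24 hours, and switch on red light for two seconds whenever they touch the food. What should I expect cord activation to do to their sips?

That question already equates a label with its intended target, whereas the light will excite everything labelled. Brain cells passing the tsh rule would be my caps or forebrain neurons, making the cord seem responsible for more than I'd shown.

The analogy gives no direction. The limited evidence for this genotype suggests longer sips when starved and little change when fed. But it also labels a few lateral subesophageal (SEL) neurons, located like sugar-responsive ones, and posterior lateral protocerebral (PLP) neurons. My prediction therefore covers cord, SEL and PLP jointly. I'll count both clusters in several serotonin-stained test flies, and leave the cord's own effect open until I can retest without brain expression.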